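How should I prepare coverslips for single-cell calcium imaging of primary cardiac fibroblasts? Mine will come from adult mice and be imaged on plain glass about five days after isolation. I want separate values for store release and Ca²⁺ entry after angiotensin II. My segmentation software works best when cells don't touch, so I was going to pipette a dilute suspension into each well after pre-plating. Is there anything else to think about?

In this preparation, angiotensin II-evoked entry shows up in cultures above roughly 300 cells/mm². Well-separated cells are myofibroblast-like at five days, with weaker store release and no measurable entry, so easy segmentation would cost you one of your two readouts. Resuspend your pre-plated cells at 1,000 per µL and spot 10 µL onto dry glass, keeping the spot within about 6 mm across. Give them 1–2 hours in a humidified incubator before topping up with medium. Then draw your single-cell regions inside the crowded patch, by hand if necessary.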